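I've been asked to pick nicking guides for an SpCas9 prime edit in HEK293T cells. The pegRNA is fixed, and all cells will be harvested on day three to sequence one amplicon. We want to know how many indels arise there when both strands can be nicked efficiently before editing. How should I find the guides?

Off-target damage elsewhere is the usual worry, but we're reading one locus and keeping no cells.

The routine search accepts only NGG, and a rigid cutoff loses weak but functional candidates. That matters if those candidates bear on the question. When the aim is few indels they do, since a NAG guide matching the edited sequence can provide a useful, delayed nick.

I may well miss such a guide here. But my question concerns efficient nicking before editing, and a weak guide that waits for the edit couldn't answer it. Finding one wouldn't change my order.

I'll run the ordinary NGG search on the opposite strand, take several PE3 guides nicking 40–100 bases from the pegRNA nick, and measure indels in replicate against untreated and pegRNA-only cells.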